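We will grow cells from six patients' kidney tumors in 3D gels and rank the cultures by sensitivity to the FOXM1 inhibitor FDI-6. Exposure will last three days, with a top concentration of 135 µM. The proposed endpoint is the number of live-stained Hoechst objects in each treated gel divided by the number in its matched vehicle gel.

Ranking will wait until the endpoint has been checked in each culture. In gel-grown 786-O renal carcinoma cells, this exposure leaves roughly half without a Hoechst-visible nucleus. Some patient-derived kidney tumor cells lose staining too, and any of ours that do would look falsely sensitive.

On day three, top-dose and vehicle gels will receive calcein-AM (2 µM, live bodies) and ethidium homodimer-1 (4 µM, dead cells) for 30 minutes, with Hoechst 33342 (5 µg/mL) during the final 8. We will superimpose these channels on transmitted light and focus through about 100 cells from each gel.

Where treated bodies lack signal despite good control staining at matching depth, we will first try counting calcein outlines regardless of nuclei, adding bodies evident only by ethidium or transmitted light. DNA fragments will belong to the body surrounding them. Each patient's results will list the proportions with undetectable and fragmented nuclei next to visible nuclear size.

A reviewer may ask, "How much can you trust those outlines, and what if they don't work?" Calcein is adequate for colonies, but its accuracy for affected cells remains to be shown. We will test it against blinded hand counts and, if it fails, rank all six cultures from hand-counted bodies.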